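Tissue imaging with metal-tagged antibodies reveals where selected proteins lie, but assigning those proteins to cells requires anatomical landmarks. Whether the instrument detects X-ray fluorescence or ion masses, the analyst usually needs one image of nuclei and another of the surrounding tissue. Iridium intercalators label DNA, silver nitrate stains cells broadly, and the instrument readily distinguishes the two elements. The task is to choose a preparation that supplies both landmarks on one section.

Sections stained with iridium should receive no silver nitrate. Even at 10 µM, silver can precipitate with the intercalator, leaving flakes that resemble nuclei and persist in the iridium image when silver is excluded from analysis. How severe this becomes is not well characterized, but overlaying the channels helps reveal affected preparations.

Obtain the outline from cytoplasmic, membrane and matrix antibodies instead. Map each channel's 0.5th and 99.5th percentiles linearly to zero and one, clip values beyond them, and average the well-stained channels. Use this composite alongside the nuclear image to segment cells.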